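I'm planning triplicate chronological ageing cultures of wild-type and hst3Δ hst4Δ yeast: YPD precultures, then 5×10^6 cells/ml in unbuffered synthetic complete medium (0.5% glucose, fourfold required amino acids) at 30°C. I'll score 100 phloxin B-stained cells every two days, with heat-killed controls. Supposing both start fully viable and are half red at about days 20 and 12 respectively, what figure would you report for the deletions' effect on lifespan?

The unbuffered medium catches my eye first, because yeast ageing in synthetic complete can die largely from acetic acid at low pH, and a short-lived mutant may just be acid-sensitive. But that is mainly a problem at 2% glucose. At 0.5%, the cells make much less ethanol and acetate and consume them early, so the medium is far milder. A wild type that takes 20 days to reach half viability fits with that. The extra amino acids also guard against early death from running out of a required nutrient, so I'm comfortable reading these as ordinary survival curves.

Then the arithmetic is simple. Both strains start fully viable, so the half-red points are the median lifespans. Twelve days against 20 is a ratio of 0.6, or eight days lost. Would the counting support that? Scoring 100 cells gives a standard error of about five percentage points near the midpoint, or about three across triplicates, before any variation between cultures. With readings every two days, the gap spans four sampling intervals, so it should be well resolved.

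I'd interpolate the 50% crossing for each culture, using the same day zero for both strains, and take the uncertainty from the three cultures per strain. The figure I'd report is a reduction of about 40% in median chronological lifespan, from 20 days to 12, measured by phloxin B exclusion in 0.5% glucose synthetic complete medium.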